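How often do I look at the number I divide by? Two things I have been reading suggest that I should do it more.

The calcium dye Fura-2 is excited at two wavelengths, and one signal is divided by the other. If they fade unequally, the resting ratio slides. A downward slide makes a cell's response look smaller and its recovery quicker than they are.

The inhibitor CHIR99021 can reduce the amount of its target kinase, though nobody knows why. On a blot, the phosphorylated fraction can then climb simply because the total has fallen. Both methods trust a reference that has behaviour of its own.

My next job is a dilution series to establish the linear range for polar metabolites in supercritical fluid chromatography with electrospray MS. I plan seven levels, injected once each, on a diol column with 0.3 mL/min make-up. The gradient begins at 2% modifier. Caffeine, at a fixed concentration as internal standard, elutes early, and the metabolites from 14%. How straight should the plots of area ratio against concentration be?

My reference is detected in a different solvent environment from everything it corrects, so it too can move independently. Caffeine corresponds to the second wavelength or the total kinase band, except that I expect jitter with no trend. Areas in CO2-rich eluent can wander by some 15%, probably because the spray pulses. Make-up flow doesn't guarantee protection, and retention times won't warn me. Points would fall above the line whenever caffeine reads low, and I might wrongly trim the linear range.

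I can't fit away jitter as I could fading. I'll instead begin the gradient at 10%, a little below the first metabolite. The evidence for this is slim, so six injections of one spiked sample at each start come first. I want steadier caffeine areas, resolved metabolites and caffeine clear of the solvent front. Failing that, I'll pick a standard that elutes among the metabolites.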